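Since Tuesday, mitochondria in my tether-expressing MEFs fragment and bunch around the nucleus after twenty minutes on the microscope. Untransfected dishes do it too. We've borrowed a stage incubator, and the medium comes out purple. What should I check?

Check the CO2 supply on the borrowed incubator first. Purple phenol red means that the medium has gone alkaline, probably above pH 8, which happens quickly when bicarbonate medium loses CO2. That can fragment mitochondria, and since untransfected cells do it too, your tether isn't the cause.

Make sure that the cylinder is open and has gas, the controller is set to 5%, the tubing is connected and the lid seals. Dip the chamber's supply line in water to confirm flow. Also ask the owners which gas it expects, because feeding premixed 5% CO2 into a mixer designed for pure CO2 leaves almost none. A dish of equilibrated medium should stay red for an hour once it's right.

The quickest test is to leave two dishes on the stage for 30 minutes with the light off, one in your usual medium and one in bicarbonate-free imaging medium with 20 mM HEPES at pH 7.4. If only the HEPES dish stays tubular, you have your answer. That medium, or Leibovitz's L-15 with your usual serum, will also let you image for a few hours with the CO2 off. Simply adding HEPES to ordinary DMEM only slows the drift.

If both dishes fragment, check temperature and evaporation. Put a probe in a dish of medium and aim for 36 to 37 °C, since an unfamiliar controller can overshoot, particularly if its sensor is misplaced. Fill the humidifier, keep the dish covered and weigh it before and after a session, as losing more than a few percent of the liquid raises osmolarity appreciably. If damage appears only in illuminated fields, reduce the light and frame rate.

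Before your next run, let the chamber equilibrate for 30 minutes and confirm that a fresh untransfected dish stays tubular for a full session. I'd repeat anything acquired since Tuesday, because the pH shift could have altered contacts before the shape changed.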